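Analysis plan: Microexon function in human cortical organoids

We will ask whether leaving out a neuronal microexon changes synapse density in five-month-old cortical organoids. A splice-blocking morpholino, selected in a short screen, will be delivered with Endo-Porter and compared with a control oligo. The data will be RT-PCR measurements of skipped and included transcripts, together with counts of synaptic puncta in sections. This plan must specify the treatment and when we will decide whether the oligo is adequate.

We will dose weekly with 10 µM morpholino and 6 µM Endo-Porter and assess adequacy at week 4. In day 180 human retinal organoids, skipping of PROM1 exon 4 develops over a month. That is known for one oligo and one line, so in cortical tissue it is a possibility to check. If it applies, a verdict within days could eliminate a useful reagent or prompt a toxic increase in dose.

The primary splicing measure will be skipped product divided by the sum of skipped and included products, compared with age-matched organoids receiving control oligo. Replicates will be sampled at weeks 1 and 4, and a low week 1 value alone will not trigger escalation. Lactate dehydrogenase release will be compared with untreated cultures.

A secondary arm, with matched controls and feeding, will receive one dose thoroughly washed out at 48 hours. A rise in that arm would show that the increase needs no oligo in the medium, without identifying its mechanism.

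If neither schedule exceeds control, we will reconsider design or delivery. Otherwise, we will analyze week 4 synapse density in the arms that show skipping.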